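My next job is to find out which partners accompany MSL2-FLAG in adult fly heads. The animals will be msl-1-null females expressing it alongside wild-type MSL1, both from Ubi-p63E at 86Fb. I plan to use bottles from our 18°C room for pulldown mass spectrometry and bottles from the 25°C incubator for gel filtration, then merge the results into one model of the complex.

Merging assumes comparable subunit supplies. Yet whole females of this genotype hold more MSL1 and MSL2 at 18°C than at 25°C, against the GAL4/UAS trend. Whether heads follow suit is unsettled, so I need to measure heads. I'll divide one cross between the temperatures and blot age-matched female heads on a single gel, with twofold dilutions and total-protein normalization, probing both proteins and their partners. Then I'll repeat with a fresh rearing. If levels match, I'll merge. If they don't, I'll first try supplying both instruments from 25°C bottles.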